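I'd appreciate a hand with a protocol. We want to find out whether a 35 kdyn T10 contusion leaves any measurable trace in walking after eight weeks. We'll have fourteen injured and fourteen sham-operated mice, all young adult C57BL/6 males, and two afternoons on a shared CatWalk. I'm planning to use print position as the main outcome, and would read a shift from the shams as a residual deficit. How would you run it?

I'd run it as you propose. Print position becomes misleading in A/J males, whose paw placement is abnormal even after sham surgery and whose injured animals can look no different despite a lasting deficit. You have C57BL/6 males, in which print position does detect this contusion at eight weeks, so your outcome and your interpretation are sound.

1. Write down the endpoint in advance. Print position is how far each hindpaw lands from the preceding print of the forepaw on that side. State whether you will average left and right.
2. Let the mice practise until they cross readily, and take a presurgical recording as you would for any gait study.
3. Put half of each group on each testing afternoon, so that day and injury are not confounded. Have someone else hold the group codes.
4. Reload your own settings, confirm the calibration and clean the glass, since other people use the instrument.
5. Obtain three or more passes without pauses from each mouse, noting the speed of every pass. Look through the footage and correct any wrongly assigned paws.
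6. Calculate one mean per animal, then estimate the injured-minus-sham difference and its confidence interval. Your sample size is the number of mice, however many passes they make. Rerun the comparison with speed included to see whether pace contributes.
7. Take the customary open-field Basso Mouse Scale scores that week and present them with the gait data.

The software will also give you a regularity index. C57BL/6 mice recover almost fully from this injury, and that index can miss what remains, so a normal value would not contradict a shift in placement.

Keep print position as the main outcome, and report a clear difference from your shams as a residual deficit.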